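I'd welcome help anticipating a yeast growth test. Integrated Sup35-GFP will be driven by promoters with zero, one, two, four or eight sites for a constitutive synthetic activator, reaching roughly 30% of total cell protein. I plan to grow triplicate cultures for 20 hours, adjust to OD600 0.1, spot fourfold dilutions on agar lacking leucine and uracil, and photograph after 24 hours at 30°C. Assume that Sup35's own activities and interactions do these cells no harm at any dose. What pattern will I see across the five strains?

Even a harmless protein has to be made. Sup35-GFP competes with the cell's own proteins for ribosomes, amino acids and space. At around 1% of total protein, that cost would be hard to see on a plate. At 30%, it substantially displaces the machinery needed for growth, and a rough estimate is a growth rate reduction of a quarter to a third, possibly more.

That deficit compounds. With a doubling time of roughly two hours on selective medium, and ignoring lag, the zero-site strain could complete twelve doublings in 24 hours. A strain growing 30% more slowly would complete about eight and a half, leaving roughly tenfold fewer cells per colony. The early photograph favours seeing this difference, although dense spots approaching saturation will compress it.

Adjusting to OD600 0.1 introduces a smaller concern, because burdened cells can be larger, so equal turbidity may deliver fewer cells. This should amount to much less than one fourfold step. The adjustment removes differences in preculture density, but constitutive expression keeps imposing its cost on the agar.

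The likely pattern is progressively weaker growth as site number rises. The zero-site strain should grow best, the one- and two-site strains may look similar to it, and the four- and especially eight-site strains should give fainter spots and smaller colonies, with the highest expresser appearing roughly one to two dilution steps behind. This will resemble Sup35 toxicity even though it is expression burden. A matched series expressing an inert fluorescent protein at the same fractions of total protein should show a similar gradient and is the control needed.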